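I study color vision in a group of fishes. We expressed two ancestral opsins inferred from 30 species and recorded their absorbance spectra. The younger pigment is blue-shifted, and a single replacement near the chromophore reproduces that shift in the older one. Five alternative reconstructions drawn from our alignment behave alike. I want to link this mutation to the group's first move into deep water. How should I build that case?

Ancestral sequences are estimates that depend on which species were sampled. If your few deep-water representatives acquired this residue separately, the reconstruction may assign it to their common ancestor, although that animal never carried it. The ancient blue shift could be real and have another cause. Your five alternatives cannot settle this, because they share one alignment's gaps in coverage.

1. Before recording more spectra, gather all usable opsin homologs from genomes and eye transcriptomes. Seek early offshoots within every descendant lineage, plus close outgroups.
2. Rebuild the phylogeny, both pigments and the list of changes between them.
3. Inspect the site's posterior probabilities at both nodes and count independent gains. Absence from early offshoots, with presence in separate nested groups, suggests later convergence.
4. Repeat with subsets of increasing size to check that the placement stabilizes.
5. Measure the updated candidates and their combinations in the updated older pigment, confirming the best in a second reconstruction.

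If dense sampling supports one origin on that branch and the effect holds, call the replacement the shift's likely cause. Until then, claim sufficiency and describe its date as dependent on sampling.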